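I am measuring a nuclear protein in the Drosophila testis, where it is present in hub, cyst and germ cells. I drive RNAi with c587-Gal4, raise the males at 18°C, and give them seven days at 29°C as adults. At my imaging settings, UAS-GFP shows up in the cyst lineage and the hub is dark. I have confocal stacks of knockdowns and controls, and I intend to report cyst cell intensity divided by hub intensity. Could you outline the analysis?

Your denominator is a somatic neighbor whose only claim to being untouched is that it lacks GFP. A driver can silence a gene where its reporter is invisible, probably because a little hairpin is enough. In the ovary, c587 shows GFP in escort and early follicle cells, yet also depletes protein in cap cells, even when flies stay at 18°C until adulthood. If your hub loses protein too, your ratio will understate the knockdown.

The ovarian evidence is qualitative and limited to a few targets. It cannot tell us what the hub does, so build a map for the testis.

1. Provisionally list cyst cells as depleted, germ cells as spared and the hub as unknown.

2. Stain both genotypes together after your exact seven-day schedule. Identify cells without relying on Gal4, using Fasciclin III for the hub, Vasa for germ cells, and Traffic jam with position for early cyst cells.

3. Measure all three populations at fixed imaging settings. For each, calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Compare hub with hub and cyst with cyst, because their starting levels may differ.

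4. Use germ cells at a matched stage as the internal staining reference. Treat the hub as one of the outcomes.

5. Repeat with an independent hairpin, and dissect some males before the shift. A testis that looks normal at 18°C may already be short of protein. Gal80ts can limit developmental knockdown, although it will not block weak adult activity once the flies are warm.

6. Assign any phenotype to all the populations that lost protein. If these include the hub, a claim about cyst cells alone needs another driver or a cell-specific rescue, also checked by staining.

Start by comparing hubs between genotypes in your existing stacks, since that tests the assumption behind your proposed ratio.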